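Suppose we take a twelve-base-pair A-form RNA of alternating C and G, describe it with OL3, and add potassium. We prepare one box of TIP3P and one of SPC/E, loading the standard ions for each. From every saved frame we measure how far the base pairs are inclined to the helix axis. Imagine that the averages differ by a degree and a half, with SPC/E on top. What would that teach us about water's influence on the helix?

Swap the potassium parameters in both directions before you answer, with the same box size and ion numbers throughout. You now have four simulations, because each water is run with each ion set.

Why bother? When we loaded the standard ions, we changed two things at once, and in this duplex much of the extra inclination comes from the ions. The SPC/E setup holds about a third more potassium in direct contact with the RNA, which may be why its helix is more compact. Water matters too, since TIP3P gives lower inclination even with no ions present.

So run each combination for, say, a microsecond, and average over the central eight base pairs. In SPC/E, take the inclination with SPC/E ions minus that with TIP3P ions. Do the same subtraction in TIP3P. The mean of those two numbers is your ion effect. Take it away from our degree and a half, and report what is left as the average effect of water.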